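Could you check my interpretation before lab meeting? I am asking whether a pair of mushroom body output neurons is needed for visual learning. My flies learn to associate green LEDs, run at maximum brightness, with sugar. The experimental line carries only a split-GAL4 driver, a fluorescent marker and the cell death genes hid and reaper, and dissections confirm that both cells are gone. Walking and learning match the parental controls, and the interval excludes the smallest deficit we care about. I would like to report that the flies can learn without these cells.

Go ahead and report that. A null under maximum light is inconclusive when light drives an opsin, because a behavioral effect at a low dose can vanish at a high one. Your neurons were removed genetically, and the LEDs only supply the cue. The cells are equally absent at any brightness, so this claim needs no dimmer series.

Present the difference from each parental control with its confidence interval, alongside the dissections and walking data. Conclude that the pair is dispensable for this task under your conditions, noting that permanent ablation can allow compensation.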